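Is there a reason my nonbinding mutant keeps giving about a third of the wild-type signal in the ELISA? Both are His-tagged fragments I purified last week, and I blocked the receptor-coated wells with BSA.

Most likely it is background sticking, although the mutant may retain weak binding. Titrate both fragments on receptor-coated and BSA-only wells, and include wells without fragment.

- If the mutant also binds BSA-only wells, spin out aggregates, try casein blocking, and add 0.05% Tween 20 to the diluent and washes.
- If wells without fragment give signal, check the detection reagents. Anti-His will also recognize a His-tagged receptor.
- If the signal needs both receptor and mutant, suspect residual affinity. A saturating dose can make a much weaker binder look respectable, so compare whole curves and check that an untagged competitor blocks it.

If both preps shared a nickel column, wild-type carryover is also possible, so repurify the mutant on fresh resin. If the signal persists and you used urea or guanidine, try native preps of both, since denaturation may increase a mutant's residual binding in some disordered fragments with two binding motifs.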